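Can more replicates rescue a measurement made on the wrong fraction? Consider worm extracts that are spun to clear debris before a protein is measured. Membranes sink too, taking bound protein along. If a mutant has more of its protein in that pellet, it looks depleted in every repeat.

Or consider a census of marine microbes caught on a filter. Many of the tiniest slip through, so they are underrepresented however many bottles are filtered. Both procedures lose target by the same route each time, and repetition only makes the biased answer more precise.

Users bring us requests such as this one.

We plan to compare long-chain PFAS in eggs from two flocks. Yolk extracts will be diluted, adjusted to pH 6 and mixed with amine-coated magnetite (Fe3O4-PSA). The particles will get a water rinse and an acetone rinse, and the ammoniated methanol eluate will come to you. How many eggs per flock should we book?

We can't choose a number until we know what the rinses remove. The acetone corresponds to the discarded pellet and the filtered water. If it carries off the PFAS, both flocks could fall below detection and seem alike, whatever the sample size.

We have good grounds for suspicion. With milk extracts, these particles release long-chain PFAS into plain acetone in 30 seconds, whereas a weak anion-exchange cartridge would hold them through an organic wash. Subsequent ammoniated methanol probably collects only what is left. Yolk needs its own test.

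Book a pilot of spiked control yolk and blanks first. Remove fat before loading, keep every fraction, and add labelled standards after elution so that they cannot mask losses. If the spike appears in the acetone, as we expect, estimate egg-to-egg variation from acetone eluates and set your replication from that. Deliver them in polypropylene vials without PTFE liners.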